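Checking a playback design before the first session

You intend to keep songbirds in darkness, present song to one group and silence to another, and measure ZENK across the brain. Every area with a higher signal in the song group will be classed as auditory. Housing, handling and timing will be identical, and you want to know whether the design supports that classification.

As planned, it can misclassify areas. Birds may hop when song plays, darkness notwithstanding, and hopping switches on ZENK next to the song nuclei. Identical handling does not ensure identical behavior.

To fix this, add infrared filming for both groups and score it, with one stillness threshold, before looking at tissue. Budget for extra birds, and give movers their own analysis. Class an area as hearing-responsive when awake, still listeners exceed awake, still controls. Where only movers show a rise, withhold the label and add a movement-only group.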